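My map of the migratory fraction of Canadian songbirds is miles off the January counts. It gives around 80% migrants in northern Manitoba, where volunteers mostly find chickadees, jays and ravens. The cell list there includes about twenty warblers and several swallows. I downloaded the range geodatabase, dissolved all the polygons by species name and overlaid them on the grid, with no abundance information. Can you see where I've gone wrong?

The dissolve is almost certainly the problem. Bird range databases hold separate breeding, wintering, passage and resident polygons, and merging them by name puts summer warblers and swallows into your January comparison.

1. Go back to the original geodatabase and find the season field. In BirdLife data it is "seasonal", with 1 for resident, 2 breeding, 3 non-breeding, 4 passage and 5 uncertain. Check the metadata for other sources.
2. Keep resident and non-breeding polygons only. For BirdLife, also keep presence 1 (extant) and origins 1 and 2, adding 3 (introduced) if the counts include House Sparrows and starlings.
3. Dissolve by species and overlay again.
4. Assign migratory status from one species table for both map and counts, since a migratory species can have a year-round polygon.

Try that Manitoba cell first. The warblers and swallows should vanish, leaving mostly chickadees, corvids and winter finches. If any remain, inspect their season codes.

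Without abundances, your map gives the fraction of species, so calculate the same from the volunteers' lists, using songbirds only. Pooling several Januaries helps with missed species and irruptive finches. If a gap persists, check how redpolls, crossbills and grosbeaks are classified, because a few species shift the percentage a long way in such a short list.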